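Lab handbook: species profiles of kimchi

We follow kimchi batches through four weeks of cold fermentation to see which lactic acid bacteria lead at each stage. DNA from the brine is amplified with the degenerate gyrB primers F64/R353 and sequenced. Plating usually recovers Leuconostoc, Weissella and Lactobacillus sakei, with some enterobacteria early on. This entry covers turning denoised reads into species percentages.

1. Build a reference of both gyrB and its paralogue parE from several genomes per species, trimmed to the amplicon and labelled by gene and species. These primers amplify both in Firmicutes.
2. Assign reads against both genes together. Set cutoffs from distances within and between species, because 98% identity can reject true members.
3. **Calculate abundance as (a species' gyrB + parE reads) / (all gyrB + parE reads in the sample), without halving.** Roughly 60–90% of Leuconostocaceae reads are parE, against about 30% for L. sakei and none for enterobacteria. Keeping only gyrB would cut Leuconostoc counts 2.5- to 10-fold and could put the wrong species in the lead.
4. Track parE / (gyrB + parE) for each species. It should be fairly steady, so large swings suggest low counts or misassignment.
5. Count lineages separately for each gene, since one strain can yield a variant of each.
6. Check a mock community, and run 16S or qPCR on some brines. Pooled values are semiquantitative, and Leuconostoc can still read low.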